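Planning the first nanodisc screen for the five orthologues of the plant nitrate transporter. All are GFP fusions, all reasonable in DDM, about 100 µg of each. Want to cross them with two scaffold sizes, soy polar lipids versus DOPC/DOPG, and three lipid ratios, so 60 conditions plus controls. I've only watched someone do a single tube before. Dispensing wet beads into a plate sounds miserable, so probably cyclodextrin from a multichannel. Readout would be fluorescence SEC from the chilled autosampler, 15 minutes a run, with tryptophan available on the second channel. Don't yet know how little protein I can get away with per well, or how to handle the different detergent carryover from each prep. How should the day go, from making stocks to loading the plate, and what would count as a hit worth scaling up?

I'd use 3 µg transporter per 50 µL well, leaving over half for repeats. First inject a dilution series to confirm that about 0.5 µg gives a clear GFP peak, and rehearse with empty discs at 4, 20 and 30 °C for 15 and 60 minutes. Cold cyclodextrin assembly can give fewer, less uniform discs even with fluid lipids, though the best conditions for DDM and your mixtures are uncertain. Choose the coolest giving a sharp A280 peak, and check that an aliquot of each orthologue tolerates it.

In the morning, dissolve dried lipids in DDM until clear. Use 10 µM scaffold, with 40, 55 and 70 lipids per MSP1D1, or 90, 120 and 150 per MSP1E3D1. Make twelve master mixes, topped up to the same DDM concentration, around 5 mM. Dilute all preps to matching protein concentration and estimated DDM. Keeping them to 5 µL per well makes uncertain carryover matter less.

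Mix and leave for 30 minutes on ice, then prewarm for five minutes. Add methyl-β-cyclodextrin to about 1.5 equivalents of total DDM and mix immediately. Incubate as rehearsed, probably 15 minutes at 30 °C, then chill, spin, transfer supernatants and seal. Include empty discs and, for each orthologue, a no-scaffold well and the DDM starting material.

Run in detergent-free buffer, allowing about 19 hours. Repeat the first sample last to check ageing.

A hit has a symmetrical GFP peak slightly ahead of empty discs, little void, ideally at least half the input signal, and no equivalent peak without scaffold. Tryptophan mostly reports empty discs, so it shows whether assembly worked. Scale up the best two or three that look unchanged after two days, since GFP stays fluorescent on misfolded protein.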